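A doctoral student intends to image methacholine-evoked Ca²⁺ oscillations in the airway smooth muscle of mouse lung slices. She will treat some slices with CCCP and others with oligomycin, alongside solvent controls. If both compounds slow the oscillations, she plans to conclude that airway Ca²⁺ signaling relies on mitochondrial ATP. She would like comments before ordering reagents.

Add the mitochondrial antioxidant MitoTEMPO to the order. In opened rat mesenteric arteries stimulated with K⁺ at 20°C, these compounds suppress oscillations for different reasons, with oligomycin acting at least partly via reactive oxygen species (ROS). Reports vary among labs, and the effect is not established for agonist-stimulated airways, so she should find out directly in her slices.

The main change is to duplicate her three groups with 10 µM MitoTEMPO present, using each inhibitor at 1 µM. All slices need equally timed recordings before and after treatment, and those receiving solvent or antioxidant alone must maintain their oscillations. She should also assay total ROS, because relying on a superoxide dye can leave a rise undetected.

Slowing that MitoTEMPO relieves, beyond what it does by itself, should not be credited to ATP loss. If it relieves nothing, she should make sure it kept ROS down. If demonstrably active oligomycin causes no slowing, it remains a valid control.

I recommend proceeding with six groups and measuring ATP for any inhibition that withstands the antioxidant.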